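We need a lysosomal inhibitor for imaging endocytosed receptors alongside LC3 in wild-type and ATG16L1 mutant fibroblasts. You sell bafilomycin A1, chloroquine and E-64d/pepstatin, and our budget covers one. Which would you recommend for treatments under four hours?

I'd choose bafilomycin A1. Receptors can pass through LC3 compartments so briefly that every genotype looks like background. Bafilomycin can reveal the overlap, probably by slowing trafficking and degradation. This works for IL-10RB, but receptors vary, so pilot yours with and without it.

Bafilomycin does block V-ATPase-dependent LC3 lipidation of single membranes, which requires the ATG16L1 WD40 domain. That needn't erase your genotype difference: IL-10RB/LC3 overlap remains WD40-dependent with the drug present. Avoid chloroquine, which induces that lipidation and swells endosomes, potentially creating overlap.

To get started:

- Use 75 to 100 nM, from a DMSO stock, with a matched vehicle control for both genotypes.
- Pretreat for one to two hours and keep it present during a ligand chase of 30 to 90 minutes, starting with 30.
- Check activity in wild-type cells by looking for more LC3-II on a western or more LC3 puncta.
- Compare stimulated with unstimulated cells under the same inhibitor treatment, since accumulation alone increases chance overlap.

If the effect is weak, use the full four hours. Where possible, detect a luminal receptor epitope or prelabel the surface pool.

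E-64d/pepstatin would be the better purchase if you are studying a known V-ATPase-dependent process, such as LC3-associated phagocytosis, or need endosomes to stay acidic. Use 10 µg/ml of each with a two-hour pretreatment, because pepstatin enters cells slowly, and try 20 µg/ml pepstatin if needed. Expect gentler accumulation, and avoid relying on GFP, which remains quenched in acidic lysosomes during live imaging.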